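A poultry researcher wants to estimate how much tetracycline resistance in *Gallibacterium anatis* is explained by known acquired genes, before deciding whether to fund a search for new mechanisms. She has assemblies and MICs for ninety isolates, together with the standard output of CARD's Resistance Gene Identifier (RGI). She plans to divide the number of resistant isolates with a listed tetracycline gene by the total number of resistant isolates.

Let p be the fraction of resistant isolates carrying a known gene, and m the fraction of those carriers missed. Ignoring false positives, she will observe p(1 − m).

What determines m? RGI reports an imperfect match by default only when its bitscore reaches a gene-specific cutoff C. If an exact match scores S and substitutions cost D, the gene disappears whenever D > S − C. Where that margin is narrow, about 1% divergence can suffice. Because isolates share variants, they can all fail together, driving m toward one and making familiar resistance look novel.

The remedy must therefore bypass C. Rerun `rgi main` with `--include_loose`. Since this admits distant relatives, require protein homolog hits to have at least 80% identity and 80–120% of reference length, aligned over most of the reference. These bounds are unvalidated, so check for a gap in the sorted identities. Screen every assembly with ResFinder too, retaining imperfect matches and resolving conflicts by alignment.

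Calculate the fraction from the intact genes confirmed this way. The usual size of m is unknown, but comparing both counts estimates it here.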